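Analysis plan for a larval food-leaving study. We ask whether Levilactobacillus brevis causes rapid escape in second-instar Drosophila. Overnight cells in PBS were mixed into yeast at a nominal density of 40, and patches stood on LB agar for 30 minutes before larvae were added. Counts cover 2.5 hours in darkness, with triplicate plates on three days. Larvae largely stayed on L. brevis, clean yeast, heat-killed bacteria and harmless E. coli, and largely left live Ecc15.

A lack of escape can mislead when overnight bacteria are presented on plain agar or agarose, where they apparently lack the nutrients to produce aversive cues. These patches rested on LB agar, and departure from Ecc15 confirms that the assay worked. We will therefore analyze the counts as they stand.

For each plate, we will calculate the fraction of larvae off the food and plot it against time. The primary contrast is L. brevis minus clean yeast at 2.5 hours. We will average the triplicates within each day, calculate that contrast per day, and report its mean and 95% confidence interval. Successive counts from one plate will not be treated as independent observations. The other controls will be summarized in the same way.

If the interval excludes a substantial increase in leaving, we will conclude that L. brevis caused no rapid escape at this density on LB agar within 2.5 hours. A wide interval will be reported as imprecise. The conclusion will not extend to other media or longer exposures.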